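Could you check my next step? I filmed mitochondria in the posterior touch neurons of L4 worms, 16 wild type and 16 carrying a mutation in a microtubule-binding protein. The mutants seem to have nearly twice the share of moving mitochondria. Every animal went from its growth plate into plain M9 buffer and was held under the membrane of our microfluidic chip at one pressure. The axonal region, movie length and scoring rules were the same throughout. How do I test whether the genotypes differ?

Most people would compare the per-animal moving fractions directly, and here that is right. A twofold gap is suspect when only one group received levamisole, because 3 mM roughly doubles the moving fraction in these neurons while lowering anterograde speed. Your worms were all held in plain buffer at one pressure, so no paralytic can explain it. Divide moving by total mitochondria for each animal, compare the genotypes with Welch's t-test, and report the difference with its confidence interval as the genotype effect.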